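When classifying *Brachyspira hyodysenteriae* isolates as weakly or strongly haemolytic for surveillance or genetic association work, it is natural to confirm a weak plate zone by testing supernatant at one matched culture density. Agreement between the two looks conclusive. Yet an isolate can be weak on trypticase soy agar with 10% bovine blood, fall significantly below the strong reference B78T on sheep erythrocytes at OD600 0.25, and then match that reference at OD600 0.55.

One possible explanation is that haemolytic output responds to density or growth phase differently between strains. This isn't established, as a steady intermediate producer could also appear to catch up if the assay saturates.

Catching up can occur in an isolate outside the main core-genome subclade of European weak isolates. An isolate within that subclade can stay weak at both densities, but don't assume that every member does. It isn't established how common catching up is, or whether it extends to Australian weak lineages or to other broths, erythrocytes or reference strains. A single density is still enough if your trait is explicitly haemolysis under that condition.

1. Test plate-weak isolates at OD600 0.55 ± 0.05 as well as 0.25 ± 0.05, with density-matched B78T and a known weak comparator. The denser harvest separates isolates that reach the reference level from those that stay weak, which the plate and the lower density both miss. Start with these densities in similar setups too.
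2. Assay the supernatants on sheep erythrocytes, with fresh broth and 2% Triton-X controls, and read at 450 nm. Compare each isolate with B78T separately at each density.
3. If you must prioritise, a workable choice is to retest weak isolates from outside the subclade first, alongside a subclade member.
4. When an isolate catches up, check for saturation by assaying twofold dilutions of its supernatant beside those of B78T. A match that disappears at dilutions giving partial lysis does not show equal activity.
5. For a binary genome comparison, a workable convention is to class an isolate that matches the reference at OD600 0.55 as strong and flag it as weak/strong, unless the match disappears on dilution. Keep both results, since the later match does not make the weak result wrong.

Don't assume that catching up predicts disease in pigs. Before recording an isolate as simply weak, especially one outside the weak subclade, retest it at OD600 0.55.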